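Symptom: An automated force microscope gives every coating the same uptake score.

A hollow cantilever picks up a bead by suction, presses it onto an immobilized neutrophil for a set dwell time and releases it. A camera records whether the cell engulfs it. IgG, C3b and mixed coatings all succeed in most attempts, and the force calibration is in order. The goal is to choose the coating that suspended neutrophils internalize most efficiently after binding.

Explanation: Like a delivery micropipette, the cantilever imposes contact on a restrained cell. With pipettes, C3b can look as effective as IgG although it leaves many more bound beads outside in suspension. Firm contact or handling may be responsible, but the cause is unproven and the size of any cantilever effect needs checking. Use the instrument for mechanics, and choose the coating from free encounters.

Action:

1. Couple an Atto647 oligonucleotide covalently to the beads, with FITC as an unquenched marker of association. Coat at matched total opsonin density, and include bare beads.
2. Combine about ten beads per cell in serum-free medium and shake at 37°C. Begin with 10–25 minutes, adjusting the coating so that uptake stays short of its ceiling.
3. Chill on ice and make two aliquots. Treat one with buffer and one with the complementary strand bearing BlackBerry Quencher, at 1 µM final, to silence outside beads. Leave both on ice for ten minutes, then fix.
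4. Collect free beads alongside cells on a flow cytometer and gate each. The fraction of free-bead fluorescence left after quenching is r, which should approach zero.
5. Subtract background from the mean Atto647 signal of all neutrophils to get Q for the quenched aliquot and U for the buffer aliquot.
6. Rank coatings donor by donor on the internalized fraction, (Q/U − r)/(1 − r), provided uptake does not alter dye brightness. Counting positive cells fails because a single internal bead masks any number of external ones.

Checks: Confirm inside and outside positions confocally. Independently, let cells settle on equally coated coverslips for 30 minutes and count adherent and spreading cells separately, so that failures to start are included.

To learn whether the cantilever inflates uptake, run both assays with the same bead size, temperature, antibody source and cell preparation. Do not treat the gap as a general correction factor.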